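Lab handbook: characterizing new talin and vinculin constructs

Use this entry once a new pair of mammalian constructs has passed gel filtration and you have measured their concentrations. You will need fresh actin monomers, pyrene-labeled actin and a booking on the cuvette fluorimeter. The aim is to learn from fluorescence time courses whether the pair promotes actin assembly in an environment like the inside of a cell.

1. Set salt, temperature and pH together, as this matters most. Work at 37 °C and pH 7.0 in 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Ionic strength (½Σcz², with concentration c and charge z) is roughly 110 mM. Adding salt alone screens binding and can abolish nucleation, whereas warmth and lower pH assist assembly.

2. Adjust pH warm, because Tris falls about 0.03 units per degree. Use 5 mM Tris or substitute MOPS. Prewarm the mixture and confirm the temperature inside the cuvette.

3. Try 1.5–2.5 µM actin by itself. Spontaneous assembly is quicker here, so reduce the concentration if you cannot measure the lag.

4. Record actin alone, with each protein and with both, titrating one partner at low micromolar levels. Divide maximum slopes by the matching actin-only slope to isolate the proteins' effect.

5. Always repeat at 25 mM KCl, 20 °C and pH 7.8, where an active complex should nucleate strongly. Seeds cannot replace this control, since they test only the actin.

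6. If neither condition works, question the preparation and its activation. Talin requires released autoinhibition, beyond exposed vinculin-binding sites, and vinculin requires disruption of both head-tail contacts.

7. If the warm reaction works, step KCl toward 150 mM at unchanged temperature and pH, because activity beyond 100 mM is unestablished.

8. Count filaments by TIRF to confirm nucleation. Assess capping separately by elongation from about 100 pM spectrin-actin seeds, since it can survive salt that eliminates nucleation.

9. Retest with profilin before claiming cellular relevance, and expect much less nucleation.

This guidance rests on constitutively active mutants of one pair, and the separate roles of temperature and pH are unknown. Test other regulators individually, using the conditions native to their organism or compartment.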